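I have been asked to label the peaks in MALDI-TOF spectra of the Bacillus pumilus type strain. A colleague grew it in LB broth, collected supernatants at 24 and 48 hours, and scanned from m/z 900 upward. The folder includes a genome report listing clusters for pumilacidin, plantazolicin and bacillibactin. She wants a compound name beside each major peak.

I cannot label from that report, because this type strain can lack pumilacidin despite carrying the cluster. Each name needs chemical evidence from this strain. In supernatants I should first consider bacillibactin, whose sodium and potassium adducts fall at 905.4 and 921.4. Pumilacidins stay mainly on cells, so I will request surface extracts, with a confirmed producer alongside, and look for a 14 Da ladder around 1050–1150. Until adducts and fragmentation support it, pumilacidin remains a candidate, and unmatched peaks stay unassigned.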